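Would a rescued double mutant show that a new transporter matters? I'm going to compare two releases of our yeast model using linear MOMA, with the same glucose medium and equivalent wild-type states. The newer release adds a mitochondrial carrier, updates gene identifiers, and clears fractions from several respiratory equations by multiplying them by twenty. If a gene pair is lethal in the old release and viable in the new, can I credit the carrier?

Your comparison changes both what the system can do and the units in which some of its activity is scored. The second kind of edit looks cosmetic, but a method that minimizes a grand total trades its components against one another. Re-express a few components and you have changed the exchange rates, so a different solution may win.

Multiplying those respiratory equations by twenty divides their fluxes by twenty. Adjusting them now attracts a twentieth of the former penalty, which could lead MOMA to a growing state that was available all along. Shifts towards lethality are possible too. You might therefore publish a physiological role for the carrier when the rescue came from tidying fractions. Even seeing flux through the carrier wouldn't prove that it was needed.

Linear and quadratic MOMA can both give different lethality calls for chemically equivalent models, because they sum scale-dependent fluxes. Make the comparison using metabolite turnover, where the larger coefficient offsets the smaller flux. In each release, split reversible reactions, compute total production for every intracellular metabolite, and minimize the summed absolute deviations from the reference. Run the double deletion in the old model, the new model, and the new model with the carrier closed, making sure that the rescaled reactions' bounds were also divided by twenty. At each optimal distance, find the lowest and highest growth to rule out a tie. Credit the carrier, as a model prediction, only if the rescue appears with it open and vanishes with it closed.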